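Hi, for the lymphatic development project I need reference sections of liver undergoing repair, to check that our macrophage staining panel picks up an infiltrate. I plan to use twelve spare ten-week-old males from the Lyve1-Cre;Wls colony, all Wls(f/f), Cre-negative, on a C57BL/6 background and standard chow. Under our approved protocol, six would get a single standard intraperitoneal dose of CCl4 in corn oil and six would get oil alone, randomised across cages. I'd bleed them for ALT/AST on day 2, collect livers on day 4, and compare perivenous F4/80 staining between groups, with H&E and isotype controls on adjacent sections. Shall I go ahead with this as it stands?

What we'll see on the slide is antibody retained around central veins, so we need macrophages to be there and to be the reason it stuck. CCl4 is activated by CYP2E1 in pericentral hepatocytes, producing necrosis over the first two days, followed by macrophage accumulation. Day 4 sits well within that repair response. ALT and AST may be past their peak on day 2, but should still be clearly raised, so if a liver stains weakly we can use them and the H&E to tell a failed injection from a failed panel.

Could we get a perivenous signal without macrophages? Necrotic tissue binds antibody nonspecifically and can add background of its own, in exactly the zone we care about. But that would also appear on the adjacent isotype section, and the H&E will show whether we are looking at cells or debris. Resident Kupffer cells carry F4/80 too, but the oil group gives us their normal sinusoidal distribution, which looks quite different from dense centrilobular clusters. We couldn't assign those clusters a resident or monocyte origin from F4/80 alone, but a staining reference doesn't require that.

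Then we have the colony. Endothelial Wnts maintain pericentral CYP2E1, and Lyve1-Cre is active in liver sinusoidal endothelium, so deleting Wls there could blunt the injury and leave us little to stain. Our mice are Cre-negative, however, and their floxed alleles remain functional. Even an unnoticed germline deletion inherited from the Cre-carrying parent would leave a working copy, and we are measuring the injury directly anyway. Young adult C57BL/6 males respond reliably to CCl4, and six per group, randomised across cages, is ample for a change this conspicuous.

None of these leaves an appreciable risk of misleading reference sections, so we can go ahead as planned.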